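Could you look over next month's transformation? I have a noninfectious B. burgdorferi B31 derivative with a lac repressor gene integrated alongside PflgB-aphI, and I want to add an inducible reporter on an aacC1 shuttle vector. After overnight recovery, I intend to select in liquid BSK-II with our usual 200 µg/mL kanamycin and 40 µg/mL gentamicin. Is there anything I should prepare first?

A selection culture grows whenever its cells tolerate the drugs, whether or not they took up DNA. Your kanamycin cassette can lift the gentamicin minimum inhibitory concentration (MIC) from roughly 20 to 80 µg/mL, so your recipient may grow at 40 without any vector. Plan on at least 80 µg/mL gentamicin, with kanamycin still at 200.

The evidence behind that figure is narrow, so check your own recipient first. Set up duplicate twofold gentamicin dilutions with 10,000 cells/mL final density, including unmarked and aacC1 strains as controls. After at least four days at 34°C in 5% CO2, examine five or more dark-field views per well. Read the color several days later. The MIC is the lowest dose that stays red and has no motile cells.

Select at or above the recipient's MIC and well below the aacC1 control's. Doubling the recipient's value is a sensible, though unvalidated, margin. Carry an equally dense no-DNA culture through the whole selection, and verify the reporter by PCR.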